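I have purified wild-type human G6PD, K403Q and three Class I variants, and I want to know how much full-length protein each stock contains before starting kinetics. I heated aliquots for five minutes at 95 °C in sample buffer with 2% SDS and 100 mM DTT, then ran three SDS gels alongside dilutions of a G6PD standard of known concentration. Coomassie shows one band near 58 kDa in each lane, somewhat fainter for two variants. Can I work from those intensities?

Yes, ordinary densitometry will do. A weak monomer band needs special interpretation when G6PD is loaded unboiled, without SDS or reductant. Severe variants can then remain as a slow, dysfunctional dimer while wild type mostly dissociates, although laboratories differ in seeing this. You heated your samples in SDS and DTT, which takes those dimers apart. A glance near 116 kDa will let you check, and your single bands already indicate that nothing remains there.

Draw an equal-sized box around each 58 kDa band and subtract the local background. On each gel, plot the standard's intensity against the mass loaded and fit the linear range. Calculate each sample's mass as (intensity − intercept) / slope, divide by the volume loaded, and multiply by the dilution factor. Rerun anything outside that range, then report the mean and spread across gels.

For equal loading volumes and dilutions, the fainter bands simply mean less concentrated stocks. Adjust your volumes to put equal protein into each reaction, and let the kinetics tell you how well each variant works.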